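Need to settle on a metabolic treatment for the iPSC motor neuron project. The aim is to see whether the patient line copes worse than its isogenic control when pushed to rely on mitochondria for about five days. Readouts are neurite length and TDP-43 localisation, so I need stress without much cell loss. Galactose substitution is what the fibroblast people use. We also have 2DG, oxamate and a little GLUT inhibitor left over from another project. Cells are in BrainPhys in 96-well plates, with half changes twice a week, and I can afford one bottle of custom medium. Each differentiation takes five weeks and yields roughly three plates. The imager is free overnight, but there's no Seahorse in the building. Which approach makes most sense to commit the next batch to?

Commit to galactose, which forces mitochondrial reliance with fewer side effects than your inhibitors.

1. Order glucose-free BrainPhys, keeping its pyruvate. Split it into 10 mM galactose and 2.5 mM glucose control media, and check your supplements for glucose.
2. Switch with three gentle 75% exchanges, controls included, since half changes leave too much glucose.
3. Put both lines on every plate, with about six wells per condition. Include galactose plus 0.25 mM glucose in case complete withdrawal is too harsh.
4. Image neurites nightly, then fix for TDP-43 and nuclear counts on day five. Stagger the plates by two days so you can shorten treatment if cells die.
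5. Give spare wells 1 µM oligomycin for a few hours. Faster collapse in galactose confirms mitochondrial dependence without a Seahorse.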